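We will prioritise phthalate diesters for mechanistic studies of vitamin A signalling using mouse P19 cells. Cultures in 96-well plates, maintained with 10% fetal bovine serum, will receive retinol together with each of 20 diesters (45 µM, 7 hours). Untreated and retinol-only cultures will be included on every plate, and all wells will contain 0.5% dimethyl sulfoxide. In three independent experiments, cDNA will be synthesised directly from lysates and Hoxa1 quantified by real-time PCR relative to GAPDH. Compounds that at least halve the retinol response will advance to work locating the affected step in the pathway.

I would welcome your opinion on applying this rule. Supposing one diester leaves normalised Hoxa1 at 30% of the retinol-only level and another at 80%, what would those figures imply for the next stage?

Let's trace what the signal requires. Retinol must enter the cells, be oxidised through retinaldehyde to retinoic acid, and activate the receptors that induce Hoxa1. Because Hoxa1 is a direct, early target, seven hours is a sensible window for detecting interference anywhere along that route.

Could toxicity mimic inhibition? We would need Hoxa1 to fall more than threefold relative to GAPDH. Simple cell loss largely cancels in that ratio, and such severe injury is unlikely from 45 µM diester for seven hours in 10% serum. The GAPDH cycle thresholds would flag major losses, and the solvent is matched throughout.

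Could we be underdosing some compounds? The more hydrophobic diesters bind serum and plastic and dissolve poorly, so free concentrations may differ considerably. That limits claims about intrinsic potency, but our rule only selects compounds that work under these conditions, which are the ones we can usefully follow up.

We also need the untreated baseline. If it were, say, 10% of the retinol-only level, our figures would become about 22% and 78% of the induced response. With strong induction, neither is near the cutoff.

So we advance the diester at 30% and leave the one at 80% behind, without declaring it inactive. The first reduces retinol-driven Hoxa1 expression by about 70%, but we don't yet know where it acts. Next we compare its effects on induction by retinol, retinaldehyde and retinoic acid, at similarly submaximal doses, to separate uptake or oxidation from receptor-level or later effects.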